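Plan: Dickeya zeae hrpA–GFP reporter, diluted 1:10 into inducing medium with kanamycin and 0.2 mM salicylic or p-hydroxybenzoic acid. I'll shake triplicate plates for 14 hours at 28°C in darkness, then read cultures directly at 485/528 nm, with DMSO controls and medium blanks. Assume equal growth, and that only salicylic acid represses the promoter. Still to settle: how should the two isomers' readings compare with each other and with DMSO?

The inducing medium switches on the hrpA promoter, and stable GFP accumulates, so the 14-hour reading reflects promoter activity summed over the incubation. With equal growth, differences in fluorescence represent differences in expression per cell.

The cultures are read unwashed, so could the aromatic acids contribute their own signal? Salicylic acid does fluoresce, but it is excited near 300 nm and emits near 410 nm. p-Hydroxybenzoic acid absorbs even further into the ultraviolet. Neither absorbs appreciably at 485 or 528 nm, so at 0.2 mM they will neither add fluorescence nor screen the GFP. The medium blanks are adequate.

After blank subtraction, salicylic acid should read clearly below both other conditions, while p-hydroxybenzoic acid should match DMSO within replicate scatter. The size of the drop depends on the strength of repression, and some signal will probably remain from residual transcription and cell autofluorescence. Express each as a percentage of DMSO. That pattern would mean repression depends on the position of the hydroxyl group, with ortho active and para inactive.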